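A cell biologist would naturally assume that swapping medium for clear buffer merely lowers the background. Yet retinal pigment cells in fuel-free buffer show no detectable nitric oxide response to red light, whereas with pyruvate their signal rises, possibly through its effect on respiration. Simplify the surroundings, and you may remove something that the performance depends on.

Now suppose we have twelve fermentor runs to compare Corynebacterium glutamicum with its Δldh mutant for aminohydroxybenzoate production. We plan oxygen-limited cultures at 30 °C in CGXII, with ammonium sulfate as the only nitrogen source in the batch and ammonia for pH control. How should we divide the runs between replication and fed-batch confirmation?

Notice that every replicate would share one trimmed recipe, and any shortage in it would repeat so faithfully that it looked like biology. Our trimmed CGXII is the clear buffer, and weak growth is the missing signal. Expect about half the parent's biomass from the mutant, with error bars that could persuade you it cannot regenerate enough NAD+.

What we have left out is urea, which brings its growth back to about the parent's level. You couldn't deduce that from the retinal cells, and glucose is still here as fuel. Urea may replace ammonia that a low-acid strain never receives, or it may supply CO2.

So spend eight runs on both strains, with and without 5 g/L filter-sterilised urea, in duplicate, before blaming redox balance. Fix agitation, aeration and volume. Shortlist on titre per dry biomass, with an eye on absolute titre, because the poor grower may win. Save four runs for duplicate fed-batches of both strains with urea.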